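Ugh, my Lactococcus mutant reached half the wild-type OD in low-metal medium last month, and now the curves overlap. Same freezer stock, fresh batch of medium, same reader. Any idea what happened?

The fresh medium probably contains more trace metal, enough to rescue the mutant. In order of likelihood:

1. A reagent lot, the water or the glassware brought in metal. Remake it in plastic with Chelex-treated organic stocks, then restore magnesium and only the other metals growth requires. If you're limiting manganese, stray iron might also mask the defect, so test it as a separate add-back.
2. The inoculum carried more metal. Wash twice and preculture in low-metal medium.
3. A suppressor or wild-type contaminant took over. Restreak, check by PCR and test three colonies.

Run both strains in old and new medium, with and without added metal, from the same washed precultures. If the gap returns only in unsupplemented old medium, it's the batch. If none is left, titrate EDTA into the new batch and look for a gap that your metal reverses. Once a batch works, reserve enough for the whole series.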